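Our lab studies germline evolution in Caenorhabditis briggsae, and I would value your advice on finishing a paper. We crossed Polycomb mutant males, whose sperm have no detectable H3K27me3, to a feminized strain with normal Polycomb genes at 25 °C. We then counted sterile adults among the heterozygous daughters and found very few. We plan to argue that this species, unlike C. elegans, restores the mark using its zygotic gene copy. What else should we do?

That claim could mistake a difference between crosses for a difference between species. Even in C. elegans, sterility reportedly requires mes-3/+; fem-2(ts) mothers, whose heterozygous offspring from unmarked sperm are mostly sterile despite their functional copy. Reproduce that positive control first, feminizing mothers at 24 °C and rearing offspring at 15 °C. Then build the closest C. briggsae counterpart and compare marked with unmarked sperm, varying maternal genotype and rearing temperature separately. The requirement is thinly documented and may not transfer across species. Meanwhile, report fertility only for your maternal genotype at 25 °C.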